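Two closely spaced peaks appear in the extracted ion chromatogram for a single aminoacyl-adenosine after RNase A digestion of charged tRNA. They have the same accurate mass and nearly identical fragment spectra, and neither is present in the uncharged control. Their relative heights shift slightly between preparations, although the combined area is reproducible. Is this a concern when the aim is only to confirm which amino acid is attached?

No, this is expected. The two peaks are almost certainly the 2′ and 3′ isomers of the same aminoacyl-adenosine. The amino acid migrates between the neighbouring hydroxyls of the terminal ribose, rapidly near neutral pH and slowly enough in an acidic mobile phase for the two forms to separate.

That accounts for the identical mass and nearly identical fragments. Small differences in pH, temperature or time before injection can shift the ratio while leaving the total unchanged, and their absence from the uncharged control shows that both depend on charging.

For the identification, I would do the following:

- Integrate both peaks together, including any raised baseline between them, which comes from interconversion on the column.
- Confirm that the precursor matches the expected mass within your instrument's usual tolerance, typically about 5 ppm.
- Look for a fragment that carries the amino acid, such as its immonium ion. Protonated adenine at m/z 136.062 supports the adenosine portion but is common to all of these products.

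The only case needing more work is when another plausible amino acid has the same formula, as with leucine and isoleucine. Then compare retention times with a reference made by charging tRNA with the known amino acid and digesting it identically, ideally by co-injection. Alternatively, release the amino acid with mild base and run it against free amino acid standards.

There is no need to merge the peaks or assign which is which, and their ratio does not reveal which hydroxyl the synthetase originally used. Keep digests acidic and at 4 °C, and inject them the same day to limit hydrolysis. In the figure legend, simply describe the pair as consistent with the 2′ and 3′ regioisomers and state that their areas were summed.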